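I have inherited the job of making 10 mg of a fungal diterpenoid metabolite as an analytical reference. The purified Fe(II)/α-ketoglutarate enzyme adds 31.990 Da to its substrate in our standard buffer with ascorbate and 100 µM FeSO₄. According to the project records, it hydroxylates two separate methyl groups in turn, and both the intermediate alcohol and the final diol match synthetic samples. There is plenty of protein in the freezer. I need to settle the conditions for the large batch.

A gain of two oxygens makes me ask whether the product could be an endoperoxide. If it could, I would start without added iron, since free Fe(II) can rearrange such a compound into an isomer of equal mass. Here, though, the oxygens arrive through two established hydroxylations, and neither product has a peroxide bond to cleave. I will keep the standard buffer with its 100 µM FeSO₄, aerate the larger volume well, and follow the reaction until the intermediate alcohol is consumed. Then I will purify the diol and check it against the synthetic sample.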